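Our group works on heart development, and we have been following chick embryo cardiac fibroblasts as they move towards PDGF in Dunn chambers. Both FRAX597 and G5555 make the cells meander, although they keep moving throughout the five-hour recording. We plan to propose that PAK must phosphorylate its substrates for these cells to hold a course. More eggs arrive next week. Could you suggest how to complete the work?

Add a PI3K inhibitor alongside your PAK inhibitor and find out whether the cells still meander. In fibroblasts, this combination can bring back gradient-induced persistence. The likely reason is that inhibited PAK lingers as a scaffold and generates surplus PI3K signalling, which competes with the attractant. Both your compounds could do this by hitting their intended target, as could kinase-dead PAK, so their agreement leaves the question open.

1. **Characterise your cultures.** The evidence for rescue comes from one fibroblast system, other labs' findings are mixed, and certain cancer lines show reduced phospho-AKT. Using your usual dose and exposure, compare inhibitor with vehicle for the ratio of phospho-AKT to total AKT. Score cortactin rings in no fewer than 100 cells per replicate, and measure spread area, which can change without rings. Go on even if phospho-AKT declines, as local PIP3 patches remain possible.

2. **Run eight conditions.** Use vehicle, G5555, LY294002 and the two together, each with and without a gradient. Begin at 10 µM LY294002 and treat an hour before recording.

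3. **Calculate the response.** For tracks of matching duration, divide start-to-end distance by distance travelled. Within each treatment, subtract the value without a gradient from the value with one. Examine speed and orientation towards PDGF separately.

4. **Inspect LY294002 alone.** If it abolishes the response, a failed rescue tells you nothing about PAK.

5. **Verify the combination.** Repeat the first measurements to show that any surplus signalling is gone, and confirm continued PAK inhibition, for example by its autophosphorylation. Retune the doses if necessary.

6. **Compare G5555's effect with and without LY294002.** Recovery means the cells can hold a course without PAK catalysis while PI3K is inhibited. Partial recovery implicates PI3K in some of the defect. A lasting shortfall against LY294002 alone favours your proposal without establishing it. Bear in mind that LY294002 is not perfectly selective.

If you have spare cells, deplete PAK1 and PAK2, with and without G5555. Anything caused by inactive PAK should be missing after depletion alone, and depletion should blunt the drug's effect.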